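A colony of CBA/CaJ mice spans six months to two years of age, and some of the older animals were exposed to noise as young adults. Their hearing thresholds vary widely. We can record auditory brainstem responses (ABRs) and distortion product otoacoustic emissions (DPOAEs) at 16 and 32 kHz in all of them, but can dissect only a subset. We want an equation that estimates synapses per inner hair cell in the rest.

Wave 1 sums synchronous auditory nerve firing, and each fiber depends on one synapse. With widespread loss, amplitude A is therefore roughly kN + c, where N is the local synapse count and c collects other contributions. Inverting gives N = b0 + b1 × A.

Both k and c depend on sound level. The customary 80 dB SPL limits outer hair cell influence, but loud tones recruit distant regions, and fiber loss may affect weaker responses more. The mechanism is unsettled, but amplitude at 60 dB SPL predicts better despite varied thresholds. Expect errors near two synapses, about half a synapse less than at 80 and comparable to the best envelope following response. Growth slopes bring no improvement.

So record at 60, adding averages until wave 1 is measurable in the worst ears. Fit the line to frequency-matched counts from the dissected mice. A DPOAE term is optional. Use repeated ten-fold cross-validation grouped by mouse, requiring improvement over intercept-only and DPOAE-only models. Support for this level is narrow, so check 70 and 80 separately if possible.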